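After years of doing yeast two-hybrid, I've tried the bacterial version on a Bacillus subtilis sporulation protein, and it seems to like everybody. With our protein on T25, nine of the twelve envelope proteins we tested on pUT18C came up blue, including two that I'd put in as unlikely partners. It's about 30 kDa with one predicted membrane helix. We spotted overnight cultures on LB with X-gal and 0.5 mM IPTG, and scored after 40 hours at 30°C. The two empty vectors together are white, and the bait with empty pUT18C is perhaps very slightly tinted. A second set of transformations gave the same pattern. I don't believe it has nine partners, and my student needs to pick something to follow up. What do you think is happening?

I think your bait is giving nonspecific signal through its membrane helix. pUT18C is high copy, and full induction crowds the membrane enough for weak helix contacts to reconstitute the cyclase. Forty hours on X-gal then makes modest activity look convincing. Empty pUT18C underestimates this background because its T18 is soluble, so your two unlikely partners are probably the better baseline. The bait could also be sticky because it misfolds without its usual sporulation partners.

Have your student measure beta-galactosidase in liquid for all twelve, using four fresh colonies each at 30°C with 0, 50 and 500 µM IPTG. Include the zip positive control, and test every prey against an unrelated single-pass T25 fusion. Follow up preys that are severalfold above both that control and the unlikely partners, ideally also with the tags swapped. Score any further plates at about 24 hours.

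If everything stays level, replace the bait's helix with an unrelated one and also test the helix alone. If the helix alone reproduces the pattern, rescreen with the swapped version. Check the topology of the three white preys too, since T18 must be cytoplasmic to report anything.

Among the survivors, favor one made at the right time and place during sporulation, and confirm it by co-IP or localization dependence in Bacillus. If none stands out, move to a pull-down with mass spectrometry from sporulating cells.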